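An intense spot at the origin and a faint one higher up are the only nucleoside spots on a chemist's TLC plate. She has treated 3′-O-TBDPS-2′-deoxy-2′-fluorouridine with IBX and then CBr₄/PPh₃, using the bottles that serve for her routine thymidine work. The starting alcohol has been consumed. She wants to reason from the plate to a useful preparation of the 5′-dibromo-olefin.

Olefination requires an available aldehyde. Consumed alcohol with little olefin suggests that the intermediate was diverted. Fluorine favors a C3′-endo sugar, which may let uracil react with the aldehyde, although this is unproven. Forcing cannot recover the polar product, so the base must be blocked beforehand.

Benzoyl chloride also acylates alcohols, which fixes the order. Benzoylate N3 on the 5′-dimethoxytrityl precursor (1.5 equivalents of benzoyl chloride, 1.8 of diisopropylethylamine, pyridine, room temperature, 3–4 hours), detritylate, and verify NH loss. Oxidation and olefination should then yield about half, which a pilot can confirm.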